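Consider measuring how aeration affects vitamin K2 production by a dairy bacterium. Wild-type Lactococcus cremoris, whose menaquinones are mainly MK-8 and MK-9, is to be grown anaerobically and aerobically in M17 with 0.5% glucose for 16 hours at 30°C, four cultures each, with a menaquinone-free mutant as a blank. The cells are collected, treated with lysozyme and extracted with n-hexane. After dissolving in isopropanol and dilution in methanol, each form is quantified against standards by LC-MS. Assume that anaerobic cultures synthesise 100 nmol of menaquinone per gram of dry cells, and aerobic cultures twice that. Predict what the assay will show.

The medium supplies about 28 mM glucose, enough for roughly 1 g of dry cells per litre, and both cultures should reach stationary phase well before 16 hours. A 10 mL sample would then hold about 1 or 2 nmol of menaquinone, roughly 0.8 or 1.6 µg. In 1 mL of solvent this is 1–2 µM, far above LC-MS detection limits and too little to strain solubility in hexane or isopropanol and methanol. Dilution readily brings it within the calibration range.

One possible bias is redox state. Anaerobic cells may hold more menaquinol, which would be missed by a method monitoring only the quinone. However, menaquinols oxidise readily in air, typically over minutes to tens of minutes, while lysis, extraction and evaporation take hours. A millilitre of air-saturated liquid contains roughly 200 nmol of oxygen or more, against 1–2 nmol of analyte. Once extraction stops metabolism, both samples should therefore reach the instrument essentially as quinone.

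Another is incomplete recovery. Aeration could alter the wall's sensitivity to lysozyme, but erasing the difference would require aerobic recovery to be half the anaerobic recovery. That is unlikely with the same strain, the same treatment and a large excess of solvent. Shared losses lower both values without changing their ratio.

The assay should show about twice as much menaquinone per gram in aerobic cells, approaching 200 against 100 nmol/g, with both somewhat reduced by extraction losses. MK-8 and MK-9 should dominate, and the mutant should give essentially no signal.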